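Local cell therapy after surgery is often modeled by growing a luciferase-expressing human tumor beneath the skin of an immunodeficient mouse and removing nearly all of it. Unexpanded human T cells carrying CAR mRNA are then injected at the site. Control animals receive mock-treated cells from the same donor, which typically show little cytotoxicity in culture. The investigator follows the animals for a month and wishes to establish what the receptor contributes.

The receptor's contribution is best sought early. Unexpanded control cells can themselves produce roughly 80–100% remission here, which leaves final cure rates little power to distinguish treatments. Control regression tends to start around day 8, as transient CAR expression fades. Therefore, image after surgery and every second day, and compare changes in log bioluminescence during days 2–8 as the primary outcome. Consider expanding cells for about five days to lessen background remission. Evidence is sparse, and the window is established only for two doses of expanded cells, so verify it with each donor and regimen.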